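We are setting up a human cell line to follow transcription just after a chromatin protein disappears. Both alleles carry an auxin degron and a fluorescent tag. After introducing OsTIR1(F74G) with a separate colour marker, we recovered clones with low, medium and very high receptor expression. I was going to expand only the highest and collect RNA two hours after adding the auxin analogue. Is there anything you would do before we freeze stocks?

Keep clones from all three groups, because the highest may not deplete best. In budding yeast, moderate receptor expression is enough, and very strong expression can leave more target and increase untreated degradation. Your cells need their own check.

Measure each clone untreated, F(0), and at two hours, F(2), alongside untagged cells, B, and tagged cells lacking receptor, N. Basal loss is 1 − (F(0) − B)/(N − B), and the remaining fraction is (F(2) − B)/(F(0) − B). Expand the clone that retains least target while keeping basal loss acceptable.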